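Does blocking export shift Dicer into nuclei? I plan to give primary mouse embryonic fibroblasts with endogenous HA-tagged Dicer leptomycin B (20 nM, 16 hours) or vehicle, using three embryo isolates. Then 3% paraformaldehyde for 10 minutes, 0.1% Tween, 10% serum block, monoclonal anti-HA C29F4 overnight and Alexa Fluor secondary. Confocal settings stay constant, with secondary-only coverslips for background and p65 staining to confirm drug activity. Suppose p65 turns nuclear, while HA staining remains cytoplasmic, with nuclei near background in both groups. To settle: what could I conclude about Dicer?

Let's imagine that Dicer really did accumulate in nuclei and we missed it, then work backwards to where that could happen.

Our first suspect is permeabilisation. Tween is mild, and if antibodies reached the cytoplasm but not the nucleus, we would get exactly this HA pattern with a clean secondary-only control. But we have seen nuclear p65, which also requires a primary and a secondary antibody to get inside. Provided those coverslips received the same fixation and Tween treatment, p65 demonstrates both nuclear access and drug activity. We would need selective masking of the HA tag in nuclei, and there is little reason to expect that after ten minutes of fixation.

Next, could the cytoplasmic signal be something other than Dicer? Secondary-only coverslips can't reveal off-target binding by the primary, so this is the step our controls don't see. To mislead us, that binding would have to supply most of the signal while real Dicer went undetected. With a well-established monoclonal such as C29F4, that is unlikely, although endogenous Dicer is modestly expressed and untagged fibroblasts would be a useful check.

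Finally, we could overstate what was blocked. Leptomycin B inhibits CRM1, leaving routes such as exportin-5 available. That limits the scope of our conclusion, but doesn't undermine the CRM1 test. Sixteen hours is ample time for a protein that shuttles appreciably by that route to build up in nuclei.

So we can conclude that Dicer remains predominantly cytoplasmic in these fibroblasts and shows no detectable nuclear accumulation when CRM1 is blocked. That is a sound negative result, and it argues against substantial CRM1-dependent shuttling under these conditions. It leaves open a small nuclear pool below our detection limit, export by another route, or entry triggered by a stimulus we haven't applied.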